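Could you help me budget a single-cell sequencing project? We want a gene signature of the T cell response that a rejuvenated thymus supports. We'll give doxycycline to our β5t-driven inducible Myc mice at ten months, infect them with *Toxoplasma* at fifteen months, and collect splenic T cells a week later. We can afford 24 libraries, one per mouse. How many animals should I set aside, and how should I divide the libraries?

The usual design would sequence twelve transgenics and twelve littermates, but about eight of those transgenics would still have an old, small thymus. A two-week pulse produces regrowth in only about a third, so your signature would come mostly from nonresponders. Their reporter labeling resembles that of responders and won't help you identify them.

Here is what I would pay for.

1. Run an uninfected pilot with induced transgenics and treated littermates, pairing ultrasound volumes with thymic cell counts. Choose a volume that identifies thymi above 1.5 times the aged-control mean count, and check its error rate.
2. Reserve at least eighteen transgenics to obtain about six responders. Add a margin, and revise the number using your pilot.
3. Scan and classify everyone before infection. By your harvest day, the parasite will have shrunk the thymus.

Look for genes that distinguish enlarged mice from both of the other aged groups, and call the signature associated with regrowth, since you cannot randomize who responds. Allocate six libraries each to enlarged transgenics, unenlarged transgenics, doxycycline-treated aged littermates and young controls.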